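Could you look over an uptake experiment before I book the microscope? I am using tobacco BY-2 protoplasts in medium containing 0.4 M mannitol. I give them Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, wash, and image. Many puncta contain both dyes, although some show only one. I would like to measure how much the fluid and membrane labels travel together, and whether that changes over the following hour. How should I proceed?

Your room-temperature pulse is suitable. Such pulses can mislead in intact walled cells, where the wall may delay one dye and so produce single-labelled endosomes that resemble sorting. That is the reason for loading such cells with both dyes on ice. You are using protoplasts, so both dyes have direct access to the plasma membrane, and you can run an ordinary pulse and chase.

1. Check that the protoplasts are round and viable, and keep the same osmotic strength in every solution.
2. Prepare unstained and single-dye samples. Use them to measure autofluorescence and bleed-through and to fix the detection thresholds.
3. Apply both dyes for ten minutes at room temperature, as you do now.
4. Wash gently in dye-free medium, keeping the washing time constant. Time the chase from the end of the pulse.
5. Image fresh aliquots at, for example, 15, 30 and 60 minutes. Avoid saturation, and scan fast enough that puncta do not shift between channels. Exclude damaged cells whose cytosol has filled with Alexa.
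6. Identify puncta in each channel separately. For each cell, divide the number carrying both dyes by the number carrying Alexa, including the double-labelled ones. If you also calculate Pearson's coefficient, report it separately, since dyes can share compartments without having proportional intensities.
7. Repeat with independent preparations, and plot the fraction against chase time, showing the variation between preparations.

Read the outcome in the usual way. First check whether single-labelled puncta are simply near the detection limit in the other channel, remembering that a small vesicle holds very little fluid. If both labels remain readily detectable and their overlap falls reproducibly during the chase, that supports separation of fluid and membrane after uptake. If the overlap stays high, the fluid marker is largely remaining in compartments that carry the membrane dye.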